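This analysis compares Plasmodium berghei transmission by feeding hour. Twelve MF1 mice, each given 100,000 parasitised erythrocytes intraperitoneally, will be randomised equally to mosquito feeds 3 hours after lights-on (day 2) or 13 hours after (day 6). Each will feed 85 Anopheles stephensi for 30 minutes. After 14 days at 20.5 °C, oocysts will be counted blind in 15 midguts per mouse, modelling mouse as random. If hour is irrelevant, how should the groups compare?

Your two groups differ in the age of the infection as well as the feeding hour, so what matters is whether a mouse is equally infectious on days 2 and 6. Chance differences in gametocyte density between mice are handled by randomisation and the random effect. A difference tied to infection day is not, because every morning mouse has an early infection and every evening mouse a late one.

That difference should be large. P. berghei multiplies several-fold or more each day, and its gametocytes take a little over a day to mature. Two days after 100,000 parasitised cells intraperitoneally, parasitaemia will be barely detectable, and the mature gametocytes will come mostly from the inoculum and its first round of invasion. By day 6, parasitaemia should be several percent or more, with gametocyte density roughly a hundredfold higher. Even a few-fold difference in infectiousness would rival a plausible effect of hour.

Working the other way, infectivity per gametocyte falls as the infection advances and inflammation and anaemia develop. This could substantially narrow the gap, or even reverse it in very sick mice, but there is no reason for it to cancel the rise in numbers. It also means that adjusting for gametocyte density would not rescue the comparison, especially as the groups' densities will hardly overlap.

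So you should not expect the groups to match if hour is irrelevant. Most likely the day 6 evening feeds will give more infected mosquitoes and more oocysts, with many empty midguts from day 2, and this would look like an evening advantage. Feed both groups at the same infection age, around day 3 or 4, by staggering inoculations or using offset light schedules. Alternatively, run both hours on each day with separate mice. Count gametocytes at each feed, and keep the mosquitoes' own time of day in mind if you shift the mice's lighting.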